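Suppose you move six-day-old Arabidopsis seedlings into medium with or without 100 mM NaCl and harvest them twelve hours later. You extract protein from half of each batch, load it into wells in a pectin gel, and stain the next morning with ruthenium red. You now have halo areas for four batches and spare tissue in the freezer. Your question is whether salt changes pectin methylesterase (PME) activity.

Put the salt in the assay gel itself. Salt appears to stimulate PME that is already present, and extraction replaces the ions around that enzyme. On a common plate, your two groups can therefore look alike even if their enzymes worked at different rates in the plant.

Extract with 500 mM KCl, so that controls never receive NaCl. Split at least three independent extracts between pH 7.0 pectin gels supplemented with water or 100 mM NaCl, loading 5 µg protein in equal buffer volumes. Include boiled extract on both, because salt could alter staining. Incubate overnight at 37°C, stain, and compare halos within each extract.

Next, check the walls. Boil alcohol-insoluble residue from each group in water, spot 5 µg of the released sugar on nitrocellulose, and probe for de-esterified pectin with 2F4, backed by LM18 or JIM5. Include fresh seedlings given salt together with the PME inhibitor EGCG.

Larger halos with salt, unchanged extractable activity, and a stronger wall signal that EGCG reduces together support activation, although activation inside the plant remains an inference.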